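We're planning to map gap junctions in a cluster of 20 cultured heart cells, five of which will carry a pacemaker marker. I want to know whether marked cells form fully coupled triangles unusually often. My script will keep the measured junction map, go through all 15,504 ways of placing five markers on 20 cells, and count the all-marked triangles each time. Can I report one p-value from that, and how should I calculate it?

Yes, one p-value is the right summary, and yours will be exact for that comparison.

Motif tests call for repeated runs when the background is sampled by switching edges, one network after another. In a transcription factor network, two such runs can give quite different distributions. Your script visits every possible placement once, so there is no sampling involved, and a second run would return the identical answer.

Keeping the junction map also fixes the total number of connected three-cell groups. Expressing marked triangles as a share of that total would divide every count by the same constant and leave the p-value unchanged.

Count the triangles whose three cells all carry the marker in your real cluster. Then tally the placements that give that many or more, including the real placement itself, and divide by 15,504. Run the script once and report that fraction as the exact one-sided p-value, alongside the observed number of triangles.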